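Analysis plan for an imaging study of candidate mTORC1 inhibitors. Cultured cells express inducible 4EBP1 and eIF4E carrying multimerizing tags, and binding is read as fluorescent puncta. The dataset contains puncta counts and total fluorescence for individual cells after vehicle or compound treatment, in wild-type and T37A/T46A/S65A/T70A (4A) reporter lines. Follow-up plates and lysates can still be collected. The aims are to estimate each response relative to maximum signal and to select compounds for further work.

**Origin of the data.** Puncta arise when 4EBP1 loses phosphorylation and binds eIF4E, allowing the tags to link many molecules. The 4A substitutions remove the major sites, yet inhibiting mTORC1 can still increase puncta, probably through additional unmapped sites. Untreated 4A will therefore not define the maximum, and a 4A response will not exclude a compound.

**Reference constructs.** The always-on reference will have every 4EBP1 serine and threonine replaced by alanine. Alanine replacement of RAIP (residues 13–16), which is less characterized, will be held in reserve. Y54A/L59A will provide the always-off reference, since four-site aspartate mutants retain some response at high expression. A construct preserving the four major sites while lacking all other serines and threonines must respond like wild type, to exclude clustering caused by extensive mutation.

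**Calibration.** Each construct will receive vehicle or 50 nM Torin1 for approximately 12 hours, with final conditions set using wild type. Induction will be titrated, and comparisons will stay within fluorescence bins.

**Outcome.** We will record the percentage of cells exceeding ten puncta, with the threshold adjusted to background, from about 50 cells in each of three replicates. Inhibited wild type is expected to be roughly 70–90% positive.

**Acceptance and scaling.** The always-on reference must score equally high under both treatments. Only then will responses be scaled as (sample − off)/(on − off).

**Classification.** Compounds active in both wild type and 4A remain candidates. Those producing Y54A/L59A puncta will be flagged for aggregation. Because phosphatases also shape the signal, an inhibitor call requires reduced endogenous phospho-S6K and phospho-4EBP1 on blots. Slow reversal will not count as evidence of an artifact.

**Uncertainty.** The extra phosphorylation is inferred from mutants of one cytosolic reporter, and results across laboratories are inconsistent. We will report our own Torin1-minus-vehicle difference for 4A in every bin.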